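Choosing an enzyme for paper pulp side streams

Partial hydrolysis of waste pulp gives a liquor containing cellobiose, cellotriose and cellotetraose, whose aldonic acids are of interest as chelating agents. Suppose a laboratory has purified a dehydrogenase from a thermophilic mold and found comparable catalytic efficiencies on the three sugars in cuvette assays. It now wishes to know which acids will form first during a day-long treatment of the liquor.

A quick reading would have all three sugars oxidized in step, and could miss an early product rich in the longest acid. The prediction vA/vB = (kcat/KM)A[A]/((kcat/KM)B[B]) here relies on apparent constants from brief assays of isolated sugars. These can understate the preference for longer chains, and even separate time courses may conceal it. The essential measurement is therefore made in a mixture, under working conditions, before conversion is complete.

1. Set up each sugar alone and an equimolar mixture, all in triplicate, with the intended acceptor system. Begin with 5 mM of each sugar, 0.2 mM benzoquinone and a threefold excess of laccase activity in 10 mM ammonium acetate.
2. Supply about 1 mU of dehydrogenase per micromole of reducing ends. The mixture needs triple amounts of both enzymes.
3. Collect samples at 1, 3, 7 and 24 hours, revising the schedule after a pilot. Finished reactions reveal no preference.
4. Determine all sugars and acids by hydrophilic interaction chromatography with evaporative light scattering detection, giving each its own quadratic calibration. Prepare acid standards by complete oxidation with an oligosaccharide oxidase and catalase.
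5. For rapid screening, use negative-mode electrospray mass spectrometry with ammonium chloride. Each deprotonated acid lies 20 m/z below its sugar's chloride adduct. Estimate conversion from peak heights as product/(product + substrate), and calibrate against chromatography, because midrange estimates can be substantially high.
6. Check that sugar plus acid remains constant at every length. Contaminating hydrolases also make long chains vanish.
7. Convert fractional conversions f into selectivity, ln(1 − fA)/ln(1 − fB), and compare this with the kcat/KM ratio, considering both uncertainties. Simple competition keeps it constant. If it changes over time, repeat with added product acids.

The extra preference is unexplained, and simple competitive product inhibition would slow all sugars equally. Its support is mainly semi-quantitative and confined to one enzyme with chains of two to four residues, so take both direction and size from your own measurements.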